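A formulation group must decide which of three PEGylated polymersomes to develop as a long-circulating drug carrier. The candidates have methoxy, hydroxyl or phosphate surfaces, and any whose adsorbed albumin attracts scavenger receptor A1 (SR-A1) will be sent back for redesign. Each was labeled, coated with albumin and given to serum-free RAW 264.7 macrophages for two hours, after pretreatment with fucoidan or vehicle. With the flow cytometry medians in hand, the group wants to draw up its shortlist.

The shortlist requires one more measurement, which is the effect of fucoidan on each carrier without albumin. In these cells, a saturating pretreatment, such as 2.5 mg/mL for 30 minutes, can increase uptake of bare polymersomes with any of these surfaces. That increase can cancel the decrease caused by receptor blockade. Approving every carrier whose signal fails to drop could therefore advance one that macrophages recognize.

1. Run each candidate bare and coated, with fucoidan and with vehicle, in the same session. Wash the cells and omit serum so that the bare particles stay free of protein.
2. Titrate fucoidan on both forms. Inhibition may emerge only at saturation, so a negative result at a low dose cannot clear a candidate.
3. Subtract the matching cell-only background. Within each biological replicate, calculate R = median fluorescence with fucoidan / median fluorescence with vehicle.
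4. Test the interaction between coating and fucoidan on log fluorescence. R(coated)/R(bare) summarizes the contrast, but it assumes equal enhancement of both forms and is not a validated measure of receptor-mediated uptake.

Now sort the candidates. If bare uptake rises and coated uptake falls, recognition of the adsorbed protein is supported. If bare uptake rises and coated uptake is flat, hold the candidate back, because blockade may be concealed. If both rise similarly, the assay gives no evidence of recognition.

Before ordering a redesign, confirm SR-A1 by knockdown or a blocking antibody, and check viability and surface SR-A1 at the working dose. Measure albumin folding by circular dichroism, since polarity is an unreliable guide. Measure zeta potential as well, since protein can promote uptake of anionic carriers by shielding their charge.

The enhancement is unexplained, and the evidence is limited to one cell line and one polymer family. Measure it afresh whenever either changes, and do not assume that it occurs in serum.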